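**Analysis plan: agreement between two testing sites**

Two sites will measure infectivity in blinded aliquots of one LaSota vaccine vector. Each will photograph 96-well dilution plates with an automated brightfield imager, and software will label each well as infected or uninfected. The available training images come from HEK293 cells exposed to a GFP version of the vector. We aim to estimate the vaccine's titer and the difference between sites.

Both sites will use adherent Vero cells in glutamine-supplemented, serum-free VP-SFM with 1 µg/mL TPCK-trypsin. Software needs visible damage just as a microscopist does. The vaccine may leave only sparse rounded cells on HEK293 and no trace on DF-1, so the sites could agree closely while both read low.

We will retrain the classifier on Vero wells given the actual vaccine, because reporter images may teach it to expect larger aggregates. Positives will require aggregation or monolayer disruption beyond that in trypsin-matched mocks. Images will be taken on days 4 and 7, with day 7 as primary.

Each plate will yield log10(TCID50/mL) = x + d(S − 0.5) − log10(V). The terms are the log10 reciprocal of the last wholly positive dilution (x), the log10 step (d), the positive fractions summed from that dilution onward, inclusive (S), and the inoculum in mL (V). We will report the mean log difference between sites with its confidence interval.

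Because evidence for this choice is narrow, we will first compare candidate cells and media on triplicate plates and verify automated calls by eye.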